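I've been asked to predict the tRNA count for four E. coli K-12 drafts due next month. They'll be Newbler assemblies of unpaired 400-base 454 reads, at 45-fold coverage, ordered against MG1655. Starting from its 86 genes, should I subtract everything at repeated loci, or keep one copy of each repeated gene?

Keeping one assumes that difficult sequences still register a little. But when recovery depends on sequence, some members contribute almost nothing. In probe-based RNA assays, one probe can be nearly silent while another for the same abundant transcript works well, possibly through differences in binding.

My difficult sequences are repeats longer than a read. If they drop out, keeping representatives will overshoot and make normal drafts look defective.

The analogy can't settle that, but this pipeline's behaviour is known: contig-breaking arrays tend to vanish whole, and most rRNA-operon tRNAs vanish too, even at high coverage. So I'll subtract every tRNA in those operons and in repetitive arrays about a read long or longer. I expect roughly 46, allowing for a few survivors, and I'll refine my list against the actual contig breaks.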